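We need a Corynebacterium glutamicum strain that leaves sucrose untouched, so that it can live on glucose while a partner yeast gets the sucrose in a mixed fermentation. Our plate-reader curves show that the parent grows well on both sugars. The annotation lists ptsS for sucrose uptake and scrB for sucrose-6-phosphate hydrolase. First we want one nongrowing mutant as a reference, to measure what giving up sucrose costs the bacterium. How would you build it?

For that reference, I would remove scrB in frame, provided you find no likely backup hydrolase. Phosphotransferase transporters can cover for one another, so losing ptsS does not by itself prove that feeding has stopped, although it may in your strain. Check washed cells on sucrose alone for three days against parent and no-carbon cultures.

The scrB mutant will still import sucrose and may suffer for it. Divide its growth-curve area in broth with sucrose by that without. A value reliably under one means your apparent cost includes sugar sensitivity. For the eventual production strain, uptake itself matters, so test a transporter deletion there.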